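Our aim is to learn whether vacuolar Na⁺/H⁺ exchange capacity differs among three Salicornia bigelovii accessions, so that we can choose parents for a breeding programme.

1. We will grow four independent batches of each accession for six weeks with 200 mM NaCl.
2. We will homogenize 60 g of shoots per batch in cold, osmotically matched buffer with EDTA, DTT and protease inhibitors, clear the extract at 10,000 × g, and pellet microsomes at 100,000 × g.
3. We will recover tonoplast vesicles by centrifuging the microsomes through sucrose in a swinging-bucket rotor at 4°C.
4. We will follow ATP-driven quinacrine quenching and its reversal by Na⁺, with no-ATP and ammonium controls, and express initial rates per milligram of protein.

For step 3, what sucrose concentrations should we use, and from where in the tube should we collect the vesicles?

Tonoplast is among the lightest membranes in a microsomal pellet, so my first thought is to collect it from the top of a cushion of roughly 22% sucrose. That would probably give active vesicles. Here, though, the rates will rank three accessions, and a fixed cut is fair only if it captures a similar sample of membranes from each.

I can't assume that it will. Vesicle density depends on lipid composition and the ratio of protein to lipid, and either could vary among accessions that handle salt differently. An accession with denser tonoplast could lose much of it through the cushion, leaving an unrepresentative light fraction. Another could contribute more Golgi or ER to the interface, adding protein and lowering its apparent rate per milligram. Four batches would simply reproduce either bias.

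I am less worried about growth and extraction, since salinity and age are matched, and the cold, protective buffer should limit damage. EDTA does strip ribosomes from ER and make it lighter, however, which adds to the risk of overlap. The no-ATP and ammonium controls show that the signal reflects a pumped pH gradient, but they can't tell me which membranes were collected or lost.

I don't know that these accessions band differently, but I am fairly sure the outline would not reveal it, and the cost could be choosing the wrong parent. I would therefore use a continuous 10 to 45% (w/w) sucrose gradient, spun at about 100,000 × g overnight, and collect around fifteen fractions. I expect tonoplast in the upper part, at roughly 18 to 28%, but would pool the whole peak of nitrate-sensitive, azide-insensitive ATPase activity wherever it falls for each accession.

Before trusting the ranking, I would check that the pools carry similarly low levels of ER, Golgi and plasma membrane markers. I would also add Na⁺ at a matched level of quenching, so that stronger proton pumping is less likely to pass for greater exchange capacity.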